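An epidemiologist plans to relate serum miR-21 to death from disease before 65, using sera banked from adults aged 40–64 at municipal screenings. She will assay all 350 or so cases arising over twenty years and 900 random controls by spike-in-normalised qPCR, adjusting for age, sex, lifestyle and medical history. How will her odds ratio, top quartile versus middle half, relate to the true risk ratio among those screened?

I picture a miR-21 molecule leaving the arm, sheltered in Argonaute or a vesicle. While the tube clots and waits at the screening site, it is fairly safe from nucleases, but platelets and leukocytes release more copies around it. It then spends years frozen, perhaps with an occasional thaw. The spike-in joins only at extraction, so it corrects none of that history. However, nobody handling the tube knows who will die. With comparable collection years and storage, these disturbances mostly blur the quartiles and weaken an association. Reversing one would require handling to track outcome, which nothing here suggests when cases and controls come from the same bank.

Next I consider the donor. Someone screened at 63 has two years in which to become a case, whereas someone screened at 45 has twenty. That difference is large, but she adjusts for age, and modelling it flexibly should deal with it.

Finally, I ask whether the outcome is common enough for odds to exaggerate risk. The cohort size isn't given, but I would roughly expect a few percent of screened adults to die of disease before 65. With a 4% risk in the middle half, an odds ratio of 2.0 corresponds to a risk ratio of about 1.92. The reference risk would need to reach roughly 10% or more before the gap mattered much beside her sampling error.

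I therefore expect her odds ratio to approximate closely the adjusted risk ratio for top-quartile versus middle-half measured miR-21 among those screened. It will lie slightly further from one if controls are drawn from non-cases, and estimates the risk ratio directly if they are drawn from the whole baseline cohort. She should set quartiles from the controls and account for collection year. Any association with long-term circulating levels is probably stronger than one banked sample shows.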